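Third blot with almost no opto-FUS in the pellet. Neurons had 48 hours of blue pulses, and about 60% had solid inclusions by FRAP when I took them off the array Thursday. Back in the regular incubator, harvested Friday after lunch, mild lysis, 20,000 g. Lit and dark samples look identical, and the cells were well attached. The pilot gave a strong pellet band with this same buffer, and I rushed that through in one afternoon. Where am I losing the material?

You're probably losing it in the incubator between Thursday and Friday. That gave the inclusions about a day in the dark to dissolve or be cleared, whereas your rushed pilot apparently skipped the wait. Poor FRAP recovery shows slow exchange over minutes, but doesn't mean inclusions will survive overnight without light. Some do last, depending on the protein and cells, so check this directly for your opto-FUS.

Next time, keep the pulses running until harvest and lyse within about five minutes, one plate at a time, with cold buffer and the centrifuge ready. Compare an immediate harvest, a 24-hour dark recovery and a never-lit control, imaging each just before lysis. Keep the pilot's buffer and spin, and blot matched proportions of input, supernatant and pellet. A pellet band only in the immediate sample confirms reversal or clearance. If you saved Friday's supernatants, run those now to see whether the protein is still there.

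If inclusions are visible at harvest but the signal stays in the supernatant, they are either dissolving in the buffer or too small to pellet, so shorten the lysis and try 100,000 g for 30 minutes. If the signal is in the input but neither fraction, the pellet is being aspirated or isn't dissolving. Mark its expected position, leave a little liquid behind, and sonicate it in 8 M urea with 2% SDS at room temperature, without boiling.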